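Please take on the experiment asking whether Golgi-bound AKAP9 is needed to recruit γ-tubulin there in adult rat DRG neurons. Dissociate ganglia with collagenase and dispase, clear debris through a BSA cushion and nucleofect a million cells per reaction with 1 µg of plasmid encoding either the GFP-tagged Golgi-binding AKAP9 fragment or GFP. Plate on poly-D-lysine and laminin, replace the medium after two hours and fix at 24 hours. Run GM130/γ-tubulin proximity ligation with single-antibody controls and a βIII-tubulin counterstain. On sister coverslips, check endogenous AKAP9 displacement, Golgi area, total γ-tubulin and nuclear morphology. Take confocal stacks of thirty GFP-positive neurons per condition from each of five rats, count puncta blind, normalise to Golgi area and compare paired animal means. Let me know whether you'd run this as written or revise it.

The misleading outcome I would most fear is fewer ligation puncta while γ-tubulin actually remains at the Golgi. The fragment competes for GM130, which is also one half of the detection pair, so it could conceivably obstruct the antibody, and single-antibody controls would not reveal that. However, AKAP9 docks towards the amino terminus of this long protein, whereas commonly used antibodies recognise its carboxyl end. Substantial masking should also dim the GM130 staining used to outline the Golgi. I consider this possible but unlikely.

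Could the fragment simply shrink the Golgi, lower γ-tubulin abundance or sicken the neurons? Each would reduce puncta, but area normalisation and the sister coverslips address those explanations. Centrosomal interference also seems a weak alternative, since the Golgi-binding fragment lacks the centrosome-targeting domain, and one small centrosome should contribute little signal across an extensive neuronal Golgi.

I then consider a false negative. Twenty-four hours might be too short for depletion by RNA interference, but competition requires only expression and exchange of bound protein, and you measure displacement directly. Soluble γ-tubulin will produce some chance proximity to GM130, which could dilute a real effect. That limits how strongly I would read an unchanged count, but it should not create a decrease when total γ-tubulin and Golgi area are comparable.

On the practical side, nucleofection will kill some adult neurons, yet thirty positive cells per condition is a modest requirement. The βIII-tubulin stain excludes transfected glia, and paired animal means suit the split preparations. Dissociation injures the neurons, but it does so equally in both conditions.

I would run this as written, and I am reasonably confident that none of these risks warrants a revision. Fewer puncta, together with confirmed displacement and otherwise comparable cells, would support a requirement for Golgi-bound AKAP9 in maintaining γ-tubulin near GM130 in these cultured neurons. Unchanged counts without displacement would leave the question open.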